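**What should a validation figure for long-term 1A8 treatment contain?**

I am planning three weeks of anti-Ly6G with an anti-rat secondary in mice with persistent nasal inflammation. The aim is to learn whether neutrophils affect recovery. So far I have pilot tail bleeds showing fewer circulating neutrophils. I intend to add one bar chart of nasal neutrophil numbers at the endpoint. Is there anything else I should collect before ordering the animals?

**Best answer:** A nasal neutrophil count is the sum of two populations, one with Siglec-F and one without, even in a healthy mouse. Over several weeks your antibodies may keep the positive cells low while having an erratic effect on the rest. If a quarter of the cells were positive and all of those vanished while the others stayed, your bar would drop by just 25%. You might call that a failure despite having eliminated a whole subset.

Tail bleeds cannot settle this, because the positive cells sit almost entirely outside vessels. Marrow and spleen contain too few to substitute.

Order enough mice to collect noses on days 7, 14 and 21 from treated and identically challenged isotype groups, plus naive animals for reference. If the challenge reaches the lungs, analyse them on their own. Shortly before euthanasia, label circulating cells with intravenous fluorescent anti-CD45.

Do your surface stain, including Siglec-F, then fix, permeabilise and stain Ly6G inside the cells, since 1A8 already occupies it outside. Take live singlet leukocytes, exclude intravenously labelled events, and gate CD11b+ Ly6G+ cells. Split these using a Siglec-F fluorescence-minus-one tube. Siglec-F+ events without Ly6G are eosinophils. Neither Siglec-F nor CD11c belongs in your dump channel. In control mice, check that the positive neutrophils are brighter for CXCR2, CD11c and CD49d and dimmer for CD62L.

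The essential change is to give each subset its own time course next to the total. Show frequencies, absolute numbers and 100 × (1 − treated mean count / same-day control mean count), with confidence intervals. Each subset must meet your cutoff independently.

If recovery is unaffected, any subset that survived remains a candidate. If recovery changes, the missing subset is implicated, though 1A8 targets both. The evidence for unequal depletion is slim and experience varies, so use this figure to find out what happens in your model.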